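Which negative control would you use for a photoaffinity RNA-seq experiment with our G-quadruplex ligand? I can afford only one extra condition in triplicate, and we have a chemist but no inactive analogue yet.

I would use competition, with the probe plus an excess of the unmodified parent ligand. It needs no new synthesis and asks whether labelling occurs at saturable sites that your ligand recognises. Vehicle and no-UV controls miss nonspecific photolabelling, which is usually the bigger problem and can favour guanine-rich RNA.

Preincubate with a 20-fold excess for 15 to 30 minutes, then add probe at the lowest concentration that gives reliable recovery, often around 1 µM. Match DMSO and irradiation, and for purified RNA, fold in about 100 mM KCl. Split each biological replicate between the two conditions and call sites that lose signal with competitor. An equal biotinylated RNA spike-in before capture helps normalisation if overall recovery falls.

Before sequencing, check by qPCR that a known quadruplex, such as the NRAS 5′ UTR, competes while a non-quadruplex transcript does not. Include vehicle and no-UV samples at this cheap stage. Also check the parent's solubility and absorbance at your irradiation wavelength, because many quadruplex ligands aggregate or absorb near 365 nm, which can mimic competition.

If the parent fails those checks, or disturbs expression in live cells at that dose, have your chemist make the photoreactive linker and handle without the ligand, and use that instead. It controls for tag-driven labelling, though it says less about binding specificity. If your probe has desthiobiotin or biotin built in, make this control for the qPCR stage anyway. Preinstalled desthiobiotin or its linker can capture enough unrelated RNA to hide a target that competes well, though this is uncertain for biotin or at low doses. If the control captures much RNA, use an alkyne probe and click the tag on after crosslinking.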